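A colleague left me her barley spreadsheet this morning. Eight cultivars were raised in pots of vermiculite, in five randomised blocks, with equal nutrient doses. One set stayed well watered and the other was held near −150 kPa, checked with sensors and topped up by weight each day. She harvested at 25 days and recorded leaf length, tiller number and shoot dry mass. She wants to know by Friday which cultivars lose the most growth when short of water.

Before calculating anything, I should ask whether drying changed something else for the roots. In mineral soil it commonly does. A loosely packed loamy sand can go from about 0.3 to 1 MPa penetration resistance under moderate drying, and 0.75 MPa is enough to cut leaf growth and tillering in fully watered wheat. A screen in that material may mostly rank responses to impedance.

Her plants were in vermiculite, which barely hardens as it dries. Roots had an easy path in both treatments, so I have no reason to set up a separate impedance experiment. The ordinary comparison answers her question, and I will take it in this order.

First, I will check the sensor readings and weights to confirm that all cultivars experienced similar drying. Large plants empty their pots sooner, and I do not want to mistake a harsher treatment for greater sensitivity.

Second, I will plot the raw values and look for entry errors and missing plants, keeping the pot as the unit of replication.

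Third, I will fit block, cultivar, watering and the cultivar by watering interaction to log leaf length and log shoot mass. Tillers get a count model with the same terms. The interaction tells me whether proportional losses differ among cultivars.

Fourth, I will calculate each cultivar's dry-to-control ratio with a 95% confidence interval. Percentage loss is 100 × (1 − ratio), which avoids penalising a naturally small cultivar.

Fifth, I will rank the cultivars by that loss, noting where neighbours cannot be distinguished and where the traits disagree.

Finally, I will report those with the largest losses as the most sensitive to moderate water shortage. I will state the medium, the water potential and the plants' age, since these data describe early growth and cannot tell her about yield.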